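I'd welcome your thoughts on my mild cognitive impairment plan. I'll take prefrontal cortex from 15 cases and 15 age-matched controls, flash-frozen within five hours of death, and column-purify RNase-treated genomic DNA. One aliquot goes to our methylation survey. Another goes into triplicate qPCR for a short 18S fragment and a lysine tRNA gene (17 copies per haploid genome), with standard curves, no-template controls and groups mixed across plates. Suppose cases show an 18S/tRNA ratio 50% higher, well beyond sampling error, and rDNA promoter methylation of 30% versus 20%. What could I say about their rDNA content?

You could say that the cases have about 50% more rDNA per genome in prefrontal cortex, as measured by 18S copies, along with higher promoter methylation.

My reasoning starts with the ratio. The tRNA gene corrects for how much genomic DNA went into each well, the standard curves account for the two assays' efficiencies, and mixing groups across plates keeps run effects from following diagnosis. A 1.5-fold difference is about 0.6 of a cycle, which triplicates on fifteen donors per group can reasonably resolve.

I do pause over the methylation, since methylated DNA melts a little less readily. Could that create the difference? It would act only on the original strands, because PCR products are unmethylated and dominate after the first few cycles. It should also make the more methylated cases appear to have less rDNA. Suppose the 18S region mirrors the promoter and, at the extreme, methylated copies fail to amplify altogether. Cases would show 70% of their copies and controls 80%, lowering the case-to-control ratio by about 12%. That is both too small and in the wrong direction.

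For the reference to explain it, about a third of the tRNA templates would have to become unavailable specifically in cases, while 18S was spared. I can't see a plausible route to that with promptly frozen tissue, identical column purification and short targets measured in the same DNA. So I'm comfortable reading this as a difference in template abundance.

If your standards are calibrated in absolute copies, multiply each 18S/tRNA ratio by 17 to estimate copies per haploid genome. Otherwise, give the fold difference with its confidence interval. I'd write that mild cognitive impairment was associated with approximately 1.5-fold higher cortical rDNA content and a ten-percentage-point increase in promoter methylation.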